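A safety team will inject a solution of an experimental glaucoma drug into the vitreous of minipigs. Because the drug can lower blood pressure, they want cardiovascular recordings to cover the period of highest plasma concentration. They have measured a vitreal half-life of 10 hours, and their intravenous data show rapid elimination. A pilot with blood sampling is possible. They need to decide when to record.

**Simulate both direct transfer and slow transit first. How?** Run the model with and without a compartment between vitreous and blood, initially emptying at the vitreal rate.

**Why could recording only early mislead?** Slow transit could move peak exposure to roughly 10–30 hours, after recording has stopped.

**What settles the recording window?** Evidence for delay is mixed, and some drugs peak early, so check pilot plasma densely from the first hour through 30 hours, continuing to 60. Fit the transit rate with vitreal and systemic rates fixed, then record across the supported peak.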